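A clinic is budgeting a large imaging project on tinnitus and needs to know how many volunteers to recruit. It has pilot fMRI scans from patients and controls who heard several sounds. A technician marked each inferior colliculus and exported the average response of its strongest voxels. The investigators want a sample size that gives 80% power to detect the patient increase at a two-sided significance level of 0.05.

The usual calculation inserts the pilot difference D and standard deviation s into n ≈ 16s²/D² per group, but D may partly reflect the outline.

A template colliculus contains roughly 30 voxels at 2 mm, leaving three in its top tenth. Moving the border can replace all three. Write the measured amplitude as true response plus an error b that depends on outline and selection. Averaging gives:

D = true difference + mean b(patients) − mean b(controls).

The errors cancel only if equal. Now measure everyone with blinded manual outlines and a template, keeping the selection rule fixed. Each person's true response drops out on subtraction:

d = manual amplitude − template amplitude = b(manual) − b(template).

Comparing d between groups therefore tests whether the outline changes D, without revealing which outline is right. Do this for the top 10% chosen per sound, then for one F-selected set. Sparse evidence points to the outline as the larger influence.

Calculate D, its confidence interval, s and n for each combination. Halving D at constant s quadruples recruitment, so if outlines disagree, present the budget as method-dependent.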